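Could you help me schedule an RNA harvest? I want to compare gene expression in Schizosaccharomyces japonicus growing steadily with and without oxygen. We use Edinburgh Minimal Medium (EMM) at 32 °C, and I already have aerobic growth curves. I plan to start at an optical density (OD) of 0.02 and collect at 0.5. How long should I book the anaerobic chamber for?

Most people would extrapolate from the aerobic doubling time. This yeast does grow anaerobically without sterol supplements, and can roughly match aerobic rates in EMM at 37 °C. However, failure in EMM has also been reported, and nobody has established whether temperature or something else separates the laboratories. You could end up sequencing stalled cells, so book a pilot first.

1. Grow an aerobic EMM overnight at 30 °C.
2. Passage it in oxygen-purged EMM inside the chamber until exponential growth ends. This dilutes lipids made in air, which can support a few misleading divisions.
3. Reinoculate and follow OD at 32 °C. Run yeast extract with supplements (YES) through the same steps, and include aerobic flasks of both media. Add anaerobic S. pombe, whose continued growth would suggest oxygen contamination.
4. If your strain fails only in anaerobic EMM, move both arms to a tested alternative: YES or buffered, supplemented yeast nitrogen base.
5. Measure the lag and the exponential slope μ of ln(OD) against time in your final medium.

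Provided OD 0.5 falls within exponential phase, harvest at lag + ln(0.5/0.02)/μ. Add the preculture time to your booking.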